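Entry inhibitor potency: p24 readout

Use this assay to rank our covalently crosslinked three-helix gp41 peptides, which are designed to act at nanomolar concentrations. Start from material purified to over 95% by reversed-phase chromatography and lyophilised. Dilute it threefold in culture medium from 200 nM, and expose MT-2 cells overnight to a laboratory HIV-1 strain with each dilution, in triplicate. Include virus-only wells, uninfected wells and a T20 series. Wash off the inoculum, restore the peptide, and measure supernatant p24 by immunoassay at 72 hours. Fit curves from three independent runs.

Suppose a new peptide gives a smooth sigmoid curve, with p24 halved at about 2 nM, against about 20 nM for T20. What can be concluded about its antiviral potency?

Supernatant p24 depends on both successful infection and healthy producer cells. A peptide that harmed MT-2 cells could therefore give a smooth inhibition curve while the virus-only, uninfected and T20 wells all behaved normally, since none tests the new peptide's effect on viability.

To explain this result, however, toxicity would have to halve virus output at about 2 nM. Amphipathic helical peptides that damage membranes generally do so at micromolar concentrations, roughly a thousandfold higher, and even the 200 nM top dose is below that usual range. Residual trifluoroacetate or solvent from purified, lyophilised material would be negligible at these dilutions. By contrast, nanomolar inhibition is just what a stabilised gp41 trimer should achieve by binding the fusion intermediate. Toxicity is thus an unlikely explanation, although a parallel viability plate would usefully supply a selectivity index.

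The result supports genuine antiviral activity with an IC50 of about 2 nM, roughly ten times the molar potency of T20 against this strain in MT-2 cells, and the peptide can be ranked accordingly. The concentration should be stated per covalent trimer. Breadth against primary isolates and confirmation that entry is the blocked step would need separate experiments.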